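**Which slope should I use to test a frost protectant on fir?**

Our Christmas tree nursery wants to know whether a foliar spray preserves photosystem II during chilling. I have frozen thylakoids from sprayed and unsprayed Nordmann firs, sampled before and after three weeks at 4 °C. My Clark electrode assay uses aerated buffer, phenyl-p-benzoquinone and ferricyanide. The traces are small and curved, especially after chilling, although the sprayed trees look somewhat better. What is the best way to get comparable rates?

**Best answer**

An oxygen electrode records production minus consumption, so its slope measures PSII only when consumption is small. Pine and spruce thylakoids consume oxygen in the light, and in pine this increases with cold acclimation and persists despite your acceptors. If fir behaves similarly, your spray could look protective simply by altering uptake. Neither a different fitting window nor dark subtraction would settle that.

I would starve the uptake of oxygen, handling every group alike.

1. Load the calibrated chamber at 10–12 °C with 0.5 mL of buffer (50 mM HEPES-KOH at pH 7.5, 5 mM MgCl₂, 100 mM sorbitol). Include 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide. Thawed membranes already leak protons, so omit uncoupler.
2. With the chamber closed, pass nitrogen through a needle until the reading is zero.
3. Keep the lamp off and introduce thylakoids equivalent to 50 µg of chlorophyll. The sample carries oxygen, so continue the nitrogen for the ten seconds or so needed to regain zero.
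4. Shut off the gas, seal with no trapped bubbles and immediately give 60 seconds of light.
5. Take the early straight portion, before accumulating oxygen feeds uptake again. The rate in µmol O₂/mg chlorophyll/hour is drift-corrected slope (nmol/mL/min) × volume (mL) × 60 ÷ chlorophyll (µg).
6. Record the one-minute yield as well, and label both numbers as net.

The support for this comes from Scots pine, so let your fir decide. Assay aliquots from all four groups both ways. If the aerated traces are lower or run downward, judge the spray from the purged measurements. If the pairs agree, your original assay is adequate. Should you have access to membrane-inlet mass spectrometry, 10% H₂¹⁸O will separate production, mainly at mass 34, from consumption, mainly at mass 32.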